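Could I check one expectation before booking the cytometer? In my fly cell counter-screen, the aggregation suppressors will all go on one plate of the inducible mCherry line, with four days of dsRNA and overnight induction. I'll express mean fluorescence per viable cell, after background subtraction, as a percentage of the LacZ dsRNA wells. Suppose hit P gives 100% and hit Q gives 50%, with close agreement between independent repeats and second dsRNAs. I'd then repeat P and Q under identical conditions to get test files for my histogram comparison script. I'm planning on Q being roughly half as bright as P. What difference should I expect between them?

The prediction runs from two normalised means to the relative brightness of the same treatments in a repeat. Since P and Q share a plate and a LacZ reference, the denominator cancels. Even if LacZ dsRNA itself altered reporter expression, 50% against 100% would still mean that Q had half the background-subtracted signal of P. An imperfect reference could change the biological interpretation of both hits, but it would leave their ratio intact.

An off-target effect or a chance well difference is unlikely, given agreement between second dsRNAs and independent repeats. Q might reduce induction, general protein synthesis or cell size, but any of these should recur under identical conditions, and the script does not need to know the cause. Restricting the measurement to viable cells also limits distortion from cell death.

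The last step is from means to histograms. Inducible fly cell lines often express over a broad range, so a halved mean can reflect dimmer cells throughout, fewer expressing cells or a smaller bright tail. The peak therefore need not move by exactly half, although the original screen files will already show which pattern applies. Raw files also retain background, which brings the ratio somewhat closer to one if induction is weak. Neither point undermines the prediction for the quantity actually measured.

Q can be expected, with good confidence, to have roughly half the background-subtracted mean fluorescence of P. If the whole population shifts, that is about 0.3 of a decade on a logarithmic axis, probably with considerable overlap between the histograms. The cytometer booking can go ahead as planned.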